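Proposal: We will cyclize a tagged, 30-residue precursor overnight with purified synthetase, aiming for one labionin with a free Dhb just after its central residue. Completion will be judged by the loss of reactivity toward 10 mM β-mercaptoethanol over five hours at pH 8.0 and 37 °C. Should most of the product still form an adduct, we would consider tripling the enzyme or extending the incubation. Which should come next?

Review: This endpoint assumes that the finished molecule is inert, although it retains a double bond inside a newly formed ring. Closing a ring can wake up an otherwise slow group, probably through distortion toward the product's geometry. The synthetase could therefore be removing reactive dehydroalanine while making Dhb reactive in its place. You would see persistent labeling, call it failure, and spend enzyme on a reaction that had already finished.

I would try neither yet. Despite the neighbouring quaternary carbon, labionin can activate this Dhb enough for over 70% to add thiol in your test, which leaves linear Dhb untouched. This is known from just one scaffold, but your placement matches it.

First examine the product by other means. Iodoacetamide should give no +57.02 Da adduct, and fragmentation within the rings should be suppressed. Then hydrolyse, derivatize and use LC-MS to distinguish labionin from lanthionine plus dehydroalanine, which has the same mass. Change the enzyme reaction only if those tests show that the rings are incomplete.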